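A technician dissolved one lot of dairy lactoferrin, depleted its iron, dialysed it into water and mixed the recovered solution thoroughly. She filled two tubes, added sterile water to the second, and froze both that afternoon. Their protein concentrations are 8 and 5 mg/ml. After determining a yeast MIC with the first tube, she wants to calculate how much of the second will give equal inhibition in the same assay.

A lactoferrin preparation can contain intact protein and fragments with very different antifungal activities. As a simple additive model, write its activity as A = C × [(1 − f)p + fq]. Here C is the protein concentration in the well, f is the fragment fraction, and p and q are the potencies of intact protein and fragments at the given iron status.

Between products, f can differ. If q greatly exceeds p, matching free iron sites will not match activity. This is the likely, though unproven, reason that intact material can be roughly 16-fold weaker than dairy powder. Such comparisons require fragment profiles and separate variation of source and iron.

These tubes, however, came from one mixed solution and were stored alike. Water changes neither fragment fraction nor iron saturation, so the bracketed term is identical and cancels.

Equal activity therefore requires only equal protein in the same final volume. For stock concentrations c and volumes V, c₁V₁ = c₂V₂, giving V₂ = (8/5)V₁. She should use 1.6 times the volume, reduce the added water accordingly, and proceed.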